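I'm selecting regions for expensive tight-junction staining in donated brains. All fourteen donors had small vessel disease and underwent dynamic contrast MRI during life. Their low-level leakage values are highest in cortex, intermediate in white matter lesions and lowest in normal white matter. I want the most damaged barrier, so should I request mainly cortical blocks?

Cortex has much more vessel surface than white matter, which raises its Patlak slope even at equal permeability. Before ordering, extract plasma volume (vp) from the intercepts and compare regions within donors, once with vp as a covariate and once without. Include vp and both comparisons in your request. Look at your own lesion and rim values, as centres disagree about whether vp rises there.

Favour regions whose excess persists, but keep lesion blocks even if theirs fades. Their vessels may be scarce and wide, so vp can overstate their surface and hide leakier walls.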